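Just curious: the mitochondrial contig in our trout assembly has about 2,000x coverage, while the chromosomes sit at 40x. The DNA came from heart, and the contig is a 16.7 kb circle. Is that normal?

That's completely normal. Each cell has two copies of the nuclear genome but many copies of the mitochondrial one, and heart muscle is particularly rich in mitochondria. Your 50-fold difference works out to roughly 100 mitochondrial genomes per diploid nucleus. If anything, that's modest for heart, but fish red blood cells have nuclei and dilute the ratio, and extraction and size selection can remove many of the small circles. For the same reason, I wouldn't treat it as a measurement of true copy number.

A 16.7 kb circle is also just what you'd expect for trout, so you very likely have the complete mitogenome. If you'd like to use it, MitoAnnotator is designed for fish and should find 13 protein-coding genes, 22 tRNAs and two rRNAs, along with the control region. Fish mitogenomes are conventionally rotated to start at the phenylalanine tRNA.

Keep the contig in your mapping reference, so that mitochondrial reads don't pile onto similar nuclear insertions, and label it as mitochondrial when you submit the assembly.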